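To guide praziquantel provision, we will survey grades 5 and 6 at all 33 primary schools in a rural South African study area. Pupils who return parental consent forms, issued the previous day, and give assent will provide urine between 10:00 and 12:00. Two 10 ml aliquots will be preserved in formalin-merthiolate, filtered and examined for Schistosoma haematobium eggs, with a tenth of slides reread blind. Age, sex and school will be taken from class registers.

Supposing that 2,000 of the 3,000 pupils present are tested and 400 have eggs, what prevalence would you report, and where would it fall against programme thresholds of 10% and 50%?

The estimate is 400 out of 2,000, or 20%. The untested pupils have unknown status and do not belong in the denominator. A simple 95% confidence interval is about 18% to 22%. Infection clusters around particular water contact sites, so allowing for school will probably widen that, perhaps to roughly 15% to 25%.

The main question is whether the missing third could change the category. With only a day to return forms, those tested may differ from their classmates, but the possible effect can be bounded. If none of the 1,000 untested pupils had eggs, prevalence among those present would be 400 out of 3,000, or 13.3%. If every one did, it would be 1,400 out of 3,000, or 46.7%. Both extremes lie between the thresholds, so selective consent cannot move egg prevalence in these pupils out of that band.

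A single day's urine will miss some light infections, although late morning collection and duplicate filtration suit the purpose well. Missed infections would put the true figure further above 10%, and microscopy would have to miss three in five infected children for the tested group to reach 50%. That is implausible with this method, and the programme thresholds are conventionally applied to egg counts of this kind anyway.

I would report an egg prevalence of 20% among tested grade 5 and 6 pupils, with a confidence interval allowing for school and the participation rate of 67%. This places the area in the moderate band, above 10% and below 50%, and supports preventive praziquantel treatment on the programme's schedule for that category.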